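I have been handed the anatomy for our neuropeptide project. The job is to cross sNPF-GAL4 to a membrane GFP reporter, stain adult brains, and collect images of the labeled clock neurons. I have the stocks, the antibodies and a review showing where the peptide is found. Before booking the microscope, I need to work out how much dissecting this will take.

My first thought is four s-LNvs and two LNds per hemisphere, but those numbers describe the peptide. I will be seeing the driver, which need not follow the whole pattern. sNPF-GAL4 mostly stays below detection in these cells, so I should anticipate about none in females and less than half a cell of each type per hemisphere in males. Could a stronger reporter rescue it? Probably not, since that is already the outlook with antibody-stained 40xUAS-mCD8::GFP.

Those figures are loosely established, particularly the sex difference, and my insertion might behave differently. I'll start with a small batch of each sex, fixed near ZT20. I'll find the cells by Timeless and PDF, and only then inspect GFP. Green mushroom bodies will tell me the cross and staining worked.

For k cells I then need about k/(2rf) brains, where r is positives per hemisphere and f is the share of hemispheres I can count. That could be ten times my first guess. If r is close to zero, I'll ask for another driver and count that one before booking anything.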